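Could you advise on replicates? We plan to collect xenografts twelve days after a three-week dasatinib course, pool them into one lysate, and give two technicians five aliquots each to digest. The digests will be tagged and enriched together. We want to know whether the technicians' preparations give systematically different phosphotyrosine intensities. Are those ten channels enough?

Your material comes from animals that have had time to clear a drug after long exposure, and tissue can stay altered well after the blood is clear. Weeks of dasatinib can leave Src family kinases, their substrates and other targets less phosphorylated for one to three weeks, for unknown reasons. That would mislead anyone who took these tumors as untreated.

To bias your comparison, though, treatment history would have to differ between its two sides. Every aliquot comes from the same lysate, so whatever suppression remains is identical for both technicians.

Five channels each is a reasonable design. Go ahead with those tumors, and compare the two sets site by site.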